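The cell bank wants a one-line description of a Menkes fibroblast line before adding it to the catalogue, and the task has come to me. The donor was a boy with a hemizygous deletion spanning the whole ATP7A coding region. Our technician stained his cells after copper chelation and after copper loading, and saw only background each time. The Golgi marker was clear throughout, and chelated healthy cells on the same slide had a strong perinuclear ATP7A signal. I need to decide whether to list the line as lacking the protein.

Blank ATP7A staining can mislead when a cell still makes the protein but cannot concentrate it in the Golgi, as can happen with a missense variant and normal transcript. That situation calls for a Western blot. This donor, however, has lost the entire coding region from his only copy of the gene, so there is no protein to disperse. The controls show that the staining worked, and the images agree with the genotype. I will enter "ATP7A-null, whole coding region deleted, no detectable immunostaining" and send the description today.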